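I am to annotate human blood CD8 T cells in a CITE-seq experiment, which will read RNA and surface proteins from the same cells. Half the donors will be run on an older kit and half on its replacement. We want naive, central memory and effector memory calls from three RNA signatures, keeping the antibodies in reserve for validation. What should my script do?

My instinct is to take the largest AddModuleScore value, but adding antibodies changes nothing about how RNA controls get picked. In blood cells, the broad top expression bin supplies badly matched controls for abundant markers. Every list gets a different offset, which can decide the winner among states this similar.

I need Adjusted Neighborhood Scoring (ANS). I'll order genes by average expression, discard markers in the top 50, and pair each remaining marker with 100 controls matching its average. A cell's score is marker expression minus mean control expression, averaged over the signature. Taking the largest of these labels T cell states more accurately than binned scoring does.

Both kits belong in one scoring run. That dampens chemistry shifts in the scores, although I can't assume it also improves the calls.

The antibodies give me independent groups, so I can see whether each gate's own signature has the highest mean there. I'll write the script around a single ANS run and test its labels against those gates.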